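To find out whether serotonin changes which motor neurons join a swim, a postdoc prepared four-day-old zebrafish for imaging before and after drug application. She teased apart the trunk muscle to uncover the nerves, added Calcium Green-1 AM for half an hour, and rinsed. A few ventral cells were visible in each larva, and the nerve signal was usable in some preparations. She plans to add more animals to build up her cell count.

More animals will not help if the preparation is losing the cells of interest. The dye probably reaches motor somata through axons in the muscle, and teasing that tissue apart may break them. That could account for both the sparse labeling and the unreliable recordings, while the brief soak may have left other cells too dim to see. How much each matters is unmeasured, but the nerves do not need uncovering. Skin removal and a full hour of loading suffice.

She should dissolve 50 µg of indicator in 20 µL of a 1:4 mixture of Pluronic F-127 and DMSO, then dilute fiftyfold with Ringer's. With the larva in 0.02% tricaine, she should peel both flanks at midbody and leave every muscle block in place. The dye then stays on for one hour in the dark, followed by a thorough wash, paralysis with 0.1 mM α-bungarotoxin, and anesthetic washout.

Next she should place an electrode on a motor nerve at an intermyotomal cleft and collect widefield images at about 20 Hz through a 20× or 40× dipping lens, following the same somata before and after serotonin. For each background-corrected trace, ΔF/F is (F − F0)/F0, with about ten quiet frames averaged for F0. A 10% rise is a starting criterion for activity, to be tested against fluctuations between swims. Normally about two thirds of labeled cells join an episode, but the spread is large, so she needs repeated swims in each condition.

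She can expect upward of four fifths of nearby motor neurons to load, with roughly one labeled cell in twenty off target and little sensory staining. Those estimates are tentative and come from a stand-in dye. She can test them by loading Rhod-2 AM identically in a motor neuron GFP line and counting the overlap in both directions. Rhod-2 is distinguishable from GFP but responds too weakly for the drug experiment. Older fish or another indicator would need fresh validation, and certainty about each cell requires a genetic label.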